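A low soluble amyloid reading looks like proof that a mouse's brain yields few aggregates. Yet a strain with loose plaques can rank highest after a moderate spin and lowest after ultracentrifugation, probably because the stronger spin removes plaque fragments from the extract.

Cell biologists can be fooled too. They measure migration by counting cells on the underside of a porous membrane, but in long assays some cross and fall off. A drug that loosens attachment can then appear to block movement. Both measurements depend on what survives collection.

Now to your draft.

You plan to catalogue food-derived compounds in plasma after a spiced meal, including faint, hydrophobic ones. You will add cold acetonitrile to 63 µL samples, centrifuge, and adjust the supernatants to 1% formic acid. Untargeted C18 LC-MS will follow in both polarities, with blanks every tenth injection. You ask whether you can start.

Not quite, because you too will examine only what a separation leaves you. Your pellet corresponds to the sedimented fragments and the uncounted cells. Hydrophobic compounds probably go into it on carrier proteins, so faint ones could be wrongly listed as absent from the blood.

Fallen cells can simply be counted, but your practical fix comes earlier: move the acid to the start. Add 7 µL of 10% formic acid to the plasma, vortex, then add 280 µL of cold acetonitrile before chilling and spinning. Reaching 1% at this stage boosts both polarities and improves reproducibility mostly in positive mode. Less is insufficient, and your present late addition won't raise intensity. Try five replicates of a pool each way, checking that any acid-sensitive compounds you care about survive.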